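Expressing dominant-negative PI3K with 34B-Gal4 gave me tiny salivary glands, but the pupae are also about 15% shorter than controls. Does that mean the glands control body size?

Not yet. 34B-Gal4 also expresses outside the glands, including in imaginal discs, so inhibiting PI3K elsewhere could explain the shorter pupae. I'd test it in this order:

1. Repeat with 30 larvae per vial and both driver-only and UAS-only controls, comparing within each sex, since crowding and background affect size. Measure width or weight too, and record pupariation time.
2. Cross 34B to UAS-GFP and inspect the discs, fat body, gut, brain and ring gland at several stages.
3. Use a cleaner early driver, such as GawB-derived hsp70-Gal4 at 25°C, which appears gland-specific without heat shock (confirm with GFP). AB1, C147 and T155, like 34B, kill larvae with UAS-hid, so probably act in vital tissues too. Equally tiny glands in normal-sized pupae would point to other tissues.

If a clean driver also gives small pupae, the glands probably do contribute. Check intake with dyed food before proposing a growth signal, as poor feeding could give the same result.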